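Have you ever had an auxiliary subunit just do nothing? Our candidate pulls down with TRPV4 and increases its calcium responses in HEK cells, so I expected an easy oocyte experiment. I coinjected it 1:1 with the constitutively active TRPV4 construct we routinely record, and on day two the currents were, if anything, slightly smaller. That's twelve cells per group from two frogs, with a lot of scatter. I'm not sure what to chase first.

My first suspect is the constitutively active construct. If your candidate helps TRPV4 open, a channel that's already mostly open leaves little room for enhancement. With that scatter, I wouldn't interpret the slight decrease.

I'd chase these in order:

1. Test for a gating ceiling using wild-type TRPV4 with and without the candidate. Apply your HEK stimulus at low and intermediate strength, then saturating GSK1016790A, around 1 µM. Normalising to each cell's maximum removes much of the expression scatter.
2. Check that the candidate is made, using a Western blot. Hold TRPV4 RNA constant and try 1:1 and 1:5 molar ratios of channel to candidate. Balance total RNA with an unrelated cRNA, since competition for translation can shrink currents.
3. Consider whether calcium loading is killing your best expressers. If survival is poor, inject less channel RNA and incubate in about 10 µM ruthenium red, washing well before recording.

Aim for ten cells per group from each of three frogs, alternating groups and comparing within each frog. Freeze spare oocytes for the blot.

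If the candidate is expressed but wild type is unaffected, return to HEK cells for patch clamp and surface biotinylation. The larger calcium signal could reflect altered calcium handling or a trafficking effect that oocytes don't reproduce.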